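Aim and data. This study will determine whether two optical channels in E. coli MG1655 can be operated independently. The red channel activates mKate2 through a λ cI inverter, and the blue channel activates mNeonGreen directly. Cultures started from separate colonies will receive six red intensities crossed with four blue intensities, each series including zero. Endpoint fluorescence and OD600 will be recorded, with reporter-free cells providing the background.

The red channel contains a repressor that peaks when its visible output is lowest. Because cI can lower expression from circuits lacking a designed target, zero-red wells cannot be treated as an undisturbed baseline. Testing only for a burden-driven decline under red would miss this effect.

Before analysis, we will label each condition by expected cI abundance. Our provisional prediction is that mNeonGreen will be lowest where cI is highest, at any given inducing blue intensity.

The primary measure will be R, the background-corrected mNeonGreen per OD at saturating red divided by that at zero red. We will calculate it for each biological replicate and inducing blue level, and report its uncertainty. Values above one will suggest repressor-associated suppression, and values below one will suggest reporter burden. Values near one will not alone establish independence, since the effects could cancel. We will flag blue levels that induce mKate2, as these may already lower cI.

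A strain with the red sensor but no inverter will undergo identical exposures. Disappearance of the dependence will implicate the inverter, without distinguishing off-target binding from physiological effects. That strain has reversed logic and unmatched burden. Prior evidence is slight, so no effect size is assumed.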